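A patch of pure blue on a diffusion MRI map can hide nerve fibres running left to right. They inflate the ALPS index, which is meant to track water moving along spaces around vessels. Brains with more crossings therefore score higher, because an incidental feature has entered the measurement.

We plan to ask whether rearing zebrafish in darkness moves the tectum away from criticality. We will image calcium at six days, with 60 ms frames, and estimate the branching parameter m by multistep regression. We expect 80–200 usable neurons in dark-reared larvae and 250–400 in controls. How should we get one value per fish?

Notice that the groups differ in something besides their dynamics. Any such difference that reaches the score can manufacture an effect. Our equivalent of crossing fibres is neuron count, and it could make dark-reared fish look less critical.

Multistep regression tolerates randomly missed spikes, but underestimates m when a fixed subset of cells is summed into slow frames. One model puts severe bias below roughly 100 neurons.

Unlike the crossings, this can't be masked out, so we equalise it. Plot each fish's m against the size of random neuron subsets. Blind to rearing, choose one count on the plateau, provisionally 125 or more, and average repeated draws there. Exclude fish below it, report exclusions by group, and check that the difference survives other counts.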